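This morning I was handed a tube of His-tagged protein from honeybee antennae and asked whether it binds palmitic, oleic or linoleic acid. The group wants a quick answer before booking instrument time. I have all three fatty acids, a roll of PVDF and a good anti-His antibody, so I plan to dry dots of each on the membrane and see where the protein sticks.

My habit from westerns would be to block first, but here that could leave real interactions faint or invisible, and I would report a false negative. The suspected reason is that a large blocking protein settles over the tiny exposed part of a lipid. I want my protein present from the start so that it can compete. The blocker will be in such excess that it should still coat the bare membrane.

So I'll spot 1 µL of tenfold dilutions from 10 to 0.01 mg/mL and let them dry for 45 minutes. Meanwhile, I'll make fresh 3% BSA in PBS with 0.1% Tween 20 and add the bee protein at 3 µg/mL. That mixture will be the first buffer the membrane touches. After 1.5 hours of rocking at room temperature, I'll wash and detect.

I also need a solvent spot, a nonbinding lipid, an unrelated His-tagged protein and a known binding pair. The evidence on order is slim, so I'll image a pre-blocked twin with matched protein time. Any hit goes on to microscale thermophoresis.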